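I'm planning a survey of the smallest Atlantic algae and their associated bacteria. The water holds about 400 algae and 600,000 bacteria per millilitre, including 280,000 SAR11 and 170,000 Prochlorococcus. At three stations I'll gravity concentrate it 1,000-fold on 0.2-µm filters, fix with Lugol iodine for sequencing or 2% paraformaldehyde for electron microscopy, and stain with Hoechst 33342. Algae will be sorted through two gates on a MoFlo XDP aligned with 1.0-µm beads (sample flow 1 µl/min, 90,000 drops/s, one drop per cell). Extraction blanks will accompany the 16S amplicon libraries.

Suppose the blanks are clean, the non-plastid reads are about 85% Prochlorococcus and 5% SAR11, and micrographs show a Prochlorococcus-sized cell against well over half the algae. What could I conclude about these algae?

Let's first count the bacteria that share a drop by chance. The concentrate holds 600,000 per microlitre, so we deliver 10,000 per second into 90,000 drops. That gives roughly 0.11 bacteria per drop, including 0.05 SAR11 and 0.03 Prochlorococcus. Blanks wouldn't reveal these passengers, but they would put Prochlorococcus with only about 3% of algae, and we see over half. Chance also predicts a Prochlorococcus to SAR11 ratio of 0.6, whereas we get 17. Primer bias could contribute to that 28-fold shift, but it cannot create the contacts in the micrographs.

Could concentration and fixation stick cells together? Crowding certainly increases collisions, but SAR11 is more numerous and diffuses faster, so indiscriminate sticking should favour it. We would need efficient, strongly selective attachment during handling, with compatible results from two different fixatives. That is less likely than an existing association.

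We can therefore conclude that most of these sorted algae are physically and selectively associated with cells that are very probably Prochlorococcus. The SAR11 reads are about what stray passengers would supply. Selective capture of prey is a plausible explanation, but distinguishing feeding from symbiosis or other attachment requires evidence of engulfment or digestion.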